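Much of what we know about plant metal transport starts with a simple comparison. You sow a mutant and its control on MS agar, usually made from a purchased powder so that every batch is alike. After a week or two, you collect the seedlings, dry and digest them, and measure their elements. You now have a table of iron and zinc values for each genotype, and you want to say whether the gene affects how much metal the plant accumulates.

Your answer may depend on an ingredient you never chose. A commercial powder can contain the chelator citrate, which standard MS lacks. One product has carried 50 µM, beside only 30 µM zinc. Citrate can decrease seedling iron and open a zinc gap of around twofold between otherwise similar genotypes. Since genotypes respond unequally, sharing a plate is no safeguard, and elemental analysis cannot detect citrate.

First, and most importantly, make your baseline from individual salts. Each litre needs 1650 mg NH₄NO₃, 1900 mg KNO₃, 370 mg MgSO₄·7H₂O, 170 mg KH₂PO₄ and 440 mg CaCl₂·2H₂O, with the calcium dissolved apart. From thousandfold stocks, deliver 6.2 mg H₃BO₃, 16.9 mg MnSO₄·H₂O, 8.6 mg ZnSO₄·7H₂O, 0.83 mg KI, 0.25 mg Na₂MoO₄·2H₂O, 0.025 mg CuSO₄·5H₂O and 0.025 mg CoCl₂·6H₂O. From a hundredfold stock protected from light, deliver 27.8 mg FeSO₄·7H₂O with 37.3 mg Na₂EDTA·2H₂O. Make sure no supplement brings in citrate.

Second, turn citrate into a treatment. Divide the batch and add 100 mM stock at 0, 0.5 and 1 mL per litre, giving 0, 50 and 100 µM. Bring each portion to pH 5.7 with KOH, then autoclave with agar. Sow every genotype on each. Include any premix you need to compare against, and ask its maker for everything in it.

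Third, collect three or more replicates of about 200 seedlings at exactly ten days. Harvest later too if you can, because older seedlings may diverge without citrate.

Fourth, divide mutant by control for each metal and medium, and test whether genotype interacts with citrate. A steady ratio suggests citrate matters little. If the premix disagrees with your baseline, see whether its citrate concentration recreates the disagreement.

Finally, publish the medium's origin and citrate level, describing any citrate-dependent defect as conditional. Citrate-free plates alone might have concealed it. The evidence here is slim, and we know neither how many powders contain citrate nor whether soil-grown plants behave similarly, so let your own series decide.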